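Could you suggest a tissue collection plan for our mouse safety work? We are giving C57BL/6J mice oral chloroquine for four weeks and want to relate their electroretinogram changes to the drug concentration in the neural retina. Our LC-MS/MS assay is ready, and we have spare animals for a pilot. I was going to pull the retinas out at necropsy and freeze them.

Fix the eyes briefly before removing the retinas. Chloroquine concentrates on melanin, so pigment clinging to fresh retina can dominate your measurement.

Take any fluids before enucleating, immerse the globes in 10% neutral buffered formalin at room temperature, then separate the layers. Start with 90 minutes, but that timing comes from rats, so examine sections for clean separation.

Drug loss can be surprisingly small in pigmented eyes, but needs confirming for chloroquine in mice. Compare pooled retina, choroid with its pigment epithelium, and sclera between fixed and fresh fellow eyes. This cannot exclude movement between layers.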